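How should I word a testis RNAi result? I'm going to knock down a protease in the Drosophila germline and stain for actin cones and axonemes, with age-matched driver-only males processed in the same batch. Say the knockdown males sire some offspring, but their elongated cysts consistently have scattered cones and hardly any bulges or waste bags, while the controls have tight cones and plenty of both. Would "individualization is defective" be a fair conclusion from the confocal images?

Confocal evidence about individualization is much stronger when it shows a defect than when it shows none. A line with offspring, coordinated cones and large bulges can still contain many failed cysts, which is why calling a line normal requires electron microscopy with a matched control.

You are describing scattered cones and scarce bulges and waste bags beside a healthy control. That is a visible defect, and the usual reading holds. The offspring don't contradict it, since males can be fertile despite many defective cysts.

Document it as follows.

1. Keep age, rearing temperature, fixation and imaging settings the same for both genotypes, and image testes from several males of each.
2. Use phalloidin to classify the cone groups in elongated cysts as coordinated or scattered, applying one definition throughout.
3. Count bulges and waste bags per testis, and note their size.
4. Identify bulges by their outline, using an axonemal antibody such as AXO49. If you also stain for active DRICE, don't equate a missing signal with a missing bulge, because bulges can be present without it.
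5. Present the counts for both genotypes with representative images, and give the fertility result separately.

Keep the wording at the level of what you measured. The images won't tell you what fraction of spermatids lack their own membrane, or how the knockdown disturbs the cones, but your conclusion depends on neither.

If the results come out as you describe, go ahead and report defective individualization, with scattered cones and reduced bulges and waste bags. You don't need electron microscopy for that statement.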